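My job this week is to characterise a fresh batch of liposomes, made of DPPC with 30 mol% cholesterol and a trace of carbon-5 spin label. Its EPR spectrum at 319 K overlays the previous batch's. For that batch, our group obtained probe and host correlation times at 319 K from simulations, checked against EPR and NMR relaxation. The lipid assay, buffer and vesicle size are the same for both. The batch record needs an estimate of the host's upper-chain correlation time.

Is there any reason not to carry over the existing value? Reading host motion from a spin label becomes risky when cholesterol content changes. In simulated fluid DPPC, adding it can roughly double the carbon-5 probe's time while the host gains order with little change in its own time. A conversion established at one composition then fails at another, and a cone model with fixed diffusion does not rescue it. Laboratories have mixed findings on this, so a new recipe would call for its own check against NMR relaxation.

Here, though, both batches have the same assayed composition and were measured at the same temperature. Nothing has shifted the relationship between probe and host, and our host value was already validated under these very conditions. The matching spectra support the ordinary reading that we have made the same membrane again.

I will enter the established host time, note that it comes from the earlier characterisation at 30 mol% cholesterol and 319 K, and attach the spectral overlay. This batch needs no new simulation.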